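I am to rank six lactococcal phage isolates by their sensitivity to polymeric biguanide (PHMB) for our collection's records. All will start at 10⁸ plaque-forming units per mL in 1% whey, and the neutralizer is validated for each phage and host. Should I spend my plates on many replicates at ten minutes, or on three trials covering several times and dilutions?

Sanitizer carried onto the lawns is the obvious worry, but the validation covers that.

What bothers me is that I would be scoring infectious objects without knowing how many particles each contains. When individuals get bundled, their number seems to shrink though all are still there. Fish spotters probably do this by eye, logging several distant schools as one sighting, so that sightings fall off with no fish missed.

My bundles would be physical, with one plaque apiece. An isolate that merely clusters readily would go into our records as easy to kill, and extra replicates would only make me surer of it.

PHMB can do just this to intact phages, and the neutralizer control never exposes them to the active compound. So I'll take the second design: 0, 2, 10, 20 and 30 minutes, with tenfold dilutions continued beyond the first expected blank. Any isolate whose dilutions repeatedly disagree, or whose titer keeps rebounding beyond water-control scatter, stays unranked, with aggregation suspected. I'll rank the others by reduction in plaque-forming units, and ask for electron microscopy before writing "killed".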